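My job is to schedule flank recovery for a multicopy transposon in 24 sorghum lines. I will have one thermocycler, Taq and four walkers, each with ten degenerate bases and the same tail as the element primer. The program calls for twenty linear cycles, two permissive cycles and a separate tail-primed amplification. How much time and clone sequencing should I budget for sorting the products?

The workload depends on a race in which one product needs a single lucky event and its rival needs two. When luck is scarce and attempts are few, the rival falls far behind, even with many more places to start.

For me, luck means a walker priming. Copies made from the element need that once, and unrelated sorghum DNA needs it at each end. If I budget from the number of walker sites, I will probably overestimate false clones and book weeks of needless screening. Still, the mechanism is inferred and the experience comes from one maize family, so sorghum needs a pilot.

My working expectation is that, with permissive cycles held to two, discrete bands will be junctions. I'll first test all four walkers on one line, reamplifying single-primer controls beside each pair. If only the pairs give bands, I'll clone several and check that element sequence continues past the primer into the flank. If it does, I'll budget two PCR rounds with controls per line and a couple of clones per wanted band. I'll keep a spare day to repeat with one permissive cycle if walker-only bands appear, and book nesting only if they persist.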